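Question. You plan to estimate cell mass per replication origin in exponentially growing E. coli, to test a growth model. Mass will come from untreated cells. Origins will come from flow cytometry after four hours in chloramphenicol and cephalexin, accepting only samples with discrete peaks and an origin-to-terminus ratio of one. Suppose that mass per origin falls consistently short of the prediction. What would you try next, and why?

Model answer. Unfinished replication is the obvious suspect, but the acceptance criteria exclude it.

More telling is that one measurement is immediate, while the other follows hours in which much of the cell's machinery still works. Wherever active components remain together, the original form can be depleted and its successors accumulate. Plant roots exposed to a long chitin fragment, for example, digest it during the assay, so the nominal dose no longer describes what they experience.

Here the original form is a cell about to initiate, and its successor is the same cell with twice as many origins. Any such conversion after drug addition enlarges the denominator. Mass per origin then comes out low, and a sound model might be rejected. The acceptance criteria would miss this, because late rounds also reach the terminus.

The next thing to change is therefore the drug. Although chloramphenicol quickly stops protein synthesis, initiation can persist longer in it than in rifampicin, probably aided by transcription near the origin. A count one quarter too high would lower mass per origin by a fifth.

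Because the effect is not found consistently across labs, I would measure it. I would divide one culture between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), both with cephalexin (36 µg/ml), and incubate for four hours. Late initiation should put more chloramphenicol-treated cells in the higher peaks. I would test the model with the rifampicin count, keeping the chloramphenicol count only as an upper bound on origins.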